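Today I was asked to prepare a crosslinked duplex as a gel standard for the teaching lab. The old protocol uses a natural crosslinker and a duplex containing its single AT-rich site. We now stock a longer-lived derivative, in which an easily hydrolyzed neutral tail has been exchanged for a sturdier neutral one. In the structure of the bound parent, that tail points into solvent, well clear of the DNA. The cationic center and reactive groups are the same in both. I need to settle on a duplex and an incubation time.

Can I keep the old duplex? I would doubt it if the stabilizing change had removed something that reads the sequence. A cationic hydrogen-bond donor in the minor groove can favor AT pairs while clashing with guanine, so deleting it can weaken the usual site and open up others. The evidence is slim, but the preference can apparently turn over altogether.

Here, however, the exchanged tail sits in solvent. It supplies no contact at the AT-rich site and blocks nothing at GC sites. The charge is unchanged, and the center that does the recognizing is still there. I have no reason to build a substitution panel for this job, so I will use the established duplex and optimize as usual.

1. I will anneal the two strands, one of them end-labeled, and confirm duplex formation on a native gel.
2. I will set up a short dilution series of the derivative around the old working concentration, in the usual buffer, alongside a solvent-only tube. A reagent that lasts longer may deliver a different effective dose.
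3. I will take early, middle and late samples and stop the reactions as the protocol directs.
4. I will run them on a denaturing gel, avoiding harsh heating that could break the adducts. Some of the old standard will mark the expected position.
5. After subtracting background, I will divide the crosslinked band's intensity by the sum of the crosslinked and uncrosslinked intensities.
6. I will pick the mildest treatment that gives a strong, clean band, repeat it at preparative scale, purify the product and freeze it in aliquots.

One thawed aliquot can go on a final gel before the class uses it. I am reordering the same oligonucleotides this afternoon.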